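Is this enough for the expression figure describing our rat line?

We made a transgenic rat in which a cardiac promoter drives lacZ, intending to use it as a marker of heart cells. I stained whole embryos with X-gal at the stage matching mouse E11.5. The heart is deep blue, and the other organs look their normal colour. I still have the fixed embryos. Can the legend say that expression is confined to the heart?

Cut sections through heart and liver first, however clean the embryos look. In mice, liver stain can escape notice from outside, probably because the organ is blood-coloured and directly under the heart. Rats share that anatomy, though I am extrapolating. Embed through graded ethanol and paraffin:alcohol mixtures, omitting xylene, which can remove the stain. Examine 5 µm sections without counterstain beside a nontransgenic control, confirm that the heart stayed blue, and look for blue liver cells on at least two sections. Until then, describe liver expression as "not detected in whole mount".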